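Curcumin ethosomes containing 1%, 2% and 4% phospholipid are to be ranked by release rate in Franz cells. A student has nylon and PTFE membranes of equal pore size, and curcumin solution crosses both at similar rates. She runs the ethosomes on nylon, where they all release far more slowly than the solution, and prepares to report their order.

**Do the matching solution rates make the membranes interchangeable?**

No. Vesicles may associate with one material in a composition-dependent way, even reversing the order.

**Does the wide gap between solution and ethosomes qualify nylon?**

No. Nylon could be producing that gap.

**What should she do before reporting?**

She should run every formulation on both membranes, above all the 4% batch. For each, she should compare the rate against square-root time, the lag and the curcumin extracted from the used membrane. A membrane that releases more slowly, lags longer and retains more should be rejected.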